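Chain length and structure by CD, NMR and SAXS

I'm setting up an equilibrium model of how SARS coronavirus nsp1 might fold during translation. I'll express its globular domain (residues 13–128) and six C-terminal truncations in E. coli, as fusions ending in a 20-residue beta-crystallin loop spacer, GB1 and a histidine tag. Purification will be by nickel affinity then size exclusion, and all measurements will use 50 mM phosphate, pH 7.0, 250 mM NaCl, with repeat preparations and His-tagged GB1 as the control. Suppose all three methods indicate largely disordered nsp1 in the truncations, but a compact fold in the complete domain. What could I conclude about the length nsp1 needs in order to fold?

CD reports secondary structure, NMR reports residue environments and tertiary packing, and SAXS reports overall compactness. Once the GB1 contribution is accounted for, their agreement is strong evidence of a folding transition.

Could GB1 be causing it? It would have to unfold all six truncations or selectively fold the complete domain. Yet it is a small, stable, independently folding tag, separated by the same 20-residue spacer in every construct, and 250 mM salt weakens electrostatic sticking. Substantial contact would also shift its NMR peaks relative to your GB1 control. The difference is reasonably assigned to nsp1 length.

You could conclude that, under these conditions, stable folding requires the complete or nearly complete domain, with the threshold lying beyond the end of your longest truncation and at or before residue 128. The C-terminal segment evidently supplies contacts needed to stabilise the whole fold. As an equilibrium model of translation, this suggests that nsp1 stays largely disordered until that segment emerges from the ribosome.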